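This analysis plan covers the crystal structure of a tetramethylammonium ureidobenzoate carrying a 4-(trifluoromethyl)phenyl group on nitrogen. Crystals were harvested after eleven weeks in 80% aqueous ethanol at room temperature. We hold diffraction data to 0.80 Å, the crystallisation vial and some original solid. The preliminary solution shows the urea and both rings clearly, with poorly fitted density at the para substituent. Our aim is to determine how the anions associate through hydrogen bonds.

We will identify the para substituent before fitting any disorder. Aryl CF₃ in such salts can convert to COOH during prolonged growth in wet solvent. Split, restrained fluorines could mask that change and hide a hydrogen bond donor. Evidence for the reaction is scant, with no established rate or mechanism, so our own measurements will decide.

1. We will retain the liquor, spare crystals and starting solid, and analyse each by high-resolution negative electrospray mass spectrometry. Crystals will be washed first, since their composition may differ from the liquor. The converted ion is expected at the parent mass minus 23.998 Da.

2. If material permits, fluorine NMR will test for loss of the aryl CF₃ resonance near −60 ppm.

3. We will refine with the substituent's terminal atoms left out and examine the difference map. Two peaks subtending about 123° at a planar carbon, usually near the ring plane, will indicate carboxyl. Distances near 1.21 and 1.31 Å will suggest acid, and two near 1.25 Å will suggest carboxylate. Three peaks at about 1.33 Å and 106°, or an annulus, will indicate CF₃. The bond to the ring is uninformative, being about 1.49 Å either way.

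4. A carboxyl group will be refined as two oxygens without restraints. We will place its proton using the map, bond lengths and O···O contacts of 2.5–2.7 Å. Because hydrolysis releases acid, we will recount cations and revise the formula.

5. A restrained, two-orientation CF₃ will be used only with evidence for fluorine. A mixed model will require both species in the crystals themselves.

6. Acceptance will require a flat difference map, reasonable displacement parameters, charge balance and agreement with the measured mass.

Any converted product will be reported as a distinct compound. We would then attempt rapid growth of the parent from fresh material in dry solvent and recheck stored solutions of its analogues before use.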